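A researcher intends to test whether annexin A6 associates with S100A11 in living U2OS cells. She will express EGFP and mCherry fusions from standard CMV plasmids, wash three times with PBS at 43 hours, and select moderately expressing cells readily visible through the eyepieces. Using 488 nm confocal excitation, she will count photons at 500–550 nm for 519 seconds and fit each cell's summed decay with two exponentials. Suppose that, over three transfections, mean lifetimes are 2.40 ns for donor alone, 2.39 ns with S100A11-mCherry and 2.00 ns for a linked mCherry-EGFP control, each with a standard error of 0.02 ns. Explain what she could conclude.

FRET shortens the donor lifetime, with efficiency given by E = 1 − τDA/τD. The linked control gives 1 − 2.00/2.40, or about 17%, so the system detects transfer. With S100A11, the shortening is only 0.01 ns, against a standard error of about 0.03 ns for the difference. This corresponds to 0.4 ± 1.2% efficiency.

Cellular autofluorescence could distort these fits if it supplied a sizeable share of the photons. However, CMV-driven EGFP that is readily visible by eye far outshines the U2OS background at these wavelengths. That small background is also shared by the donor-only cells, and the control's 0.40 ns shift is clearly resolved, so it is not a credible reason for the missing signal.

FRET can still miss a small bound fraction, complexes with widely separated tags, or binding that requires raised calcium. She can conclude that annexin A6 shows no detectable association with S100A11 by FRET in these unstimulated cells, with any average efficiency below roughly 3–4%.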